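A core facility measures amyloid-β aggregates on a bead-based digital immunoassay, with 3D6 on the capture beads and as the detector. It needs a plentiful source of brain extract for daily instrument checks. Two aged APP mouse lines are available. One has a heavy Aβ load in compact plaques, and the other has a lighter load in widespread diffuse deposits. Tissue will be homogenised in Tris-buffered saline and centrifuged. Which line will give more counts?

Counts come from whatever survives the spin. Let S be small aggregates, L loose deposits, and f the fraction of L dispersed and left suspended. Dense cores mostly pellet, so total Aβ predicts poorly.

At 16,000 g, signal roughly follows S + fL. At 100,000 g, f approaches zero, leaving S. Rapid aggregation into diffuse plaques can lower S while raising L, so the ranking can reverse.

Therefore favour the diffuse line at 16,000 g and the compact line at 100,000 g. Plaque release remains unproven, so confirm by assaying both supernatants from each line.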